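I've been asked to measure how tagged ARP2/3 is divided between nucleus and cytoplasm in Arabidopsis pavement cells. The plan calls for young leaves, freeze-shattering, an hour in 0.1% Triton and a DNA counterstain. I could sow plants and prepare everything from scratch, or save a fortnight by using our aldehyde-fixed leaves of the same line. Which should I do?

My ratio assumes that both pools stay put while I dissolve the membranes around them. But a treatment that removes one thing seldom stops exactly there, and whatever else it takes simply reads as missing. I'm reminded of ancient DNA libraries, where enzymes meant to clear away adaptor by-products also attack the damaged bases that authenticate the sample. The chemistry is different, but there too the preparation looks healthy afterwards.

Here Triton could carry off ARP2/3 while leaving perfectly presentable nuclei. I'd undercount whichever pool is held more loosely, and I can't tell beforehand which that is, so taking a ratio won't save me.

I'll sow plants. The complex can wash out after aldehydes alone, for all its resistance to 1% Triton in microsomes, and the known remedy, MBS crosslinking, has to begin before fixation. Using saponin on the stored leaves would be a guess. Fresh leaves will get 400 µM MBS for 20 minutes, followed by 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde for an hour, each with 0.05% Triton. The permeabilisation can then stay. Since the size of the loss is unknown, I'll first compare leaves with and without MBS, scoring only cells where an actin co-stain proves antibody entry.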